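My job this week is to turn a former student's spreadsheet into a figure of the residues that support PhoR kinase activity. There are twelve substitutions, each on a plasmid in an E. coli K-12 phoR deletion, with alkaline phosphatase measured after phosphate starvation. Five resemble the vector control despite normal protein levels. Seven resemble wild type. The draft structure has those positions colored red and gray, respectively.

Gray would claim that the enzyme is unharmed, and I only know that it turns on phoA. A much slower PhoR might still phosphorylate enough PhoB for full induction. Tighter error bars and normal blots cannot exclude that, so those seven are my first candidates for purification.

I'll prepare them beside wild type and a mutant with alanine at the accepting histidine. A pilot with [γ-32P]ATP will show how long wild-type labeling stays linear. Within that window I'll sample equal amounts of each protein, run SDS gels, and normalize background-corrected radioactivity to Coomassie staining, for three or more repeats. Each mutant's slope over time gets divided by wild type's.

I'll provisionally draw the line at half, provided wild-type preparations stay well above it. Anything convincingly lower turns red even with normal induction, once size exclusion has ruled out aggregation. Gray requires normal results in both assays. Intervals that straddle the line get a third color for undetermined, which is also what all seven get if the figure is due before the gels.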